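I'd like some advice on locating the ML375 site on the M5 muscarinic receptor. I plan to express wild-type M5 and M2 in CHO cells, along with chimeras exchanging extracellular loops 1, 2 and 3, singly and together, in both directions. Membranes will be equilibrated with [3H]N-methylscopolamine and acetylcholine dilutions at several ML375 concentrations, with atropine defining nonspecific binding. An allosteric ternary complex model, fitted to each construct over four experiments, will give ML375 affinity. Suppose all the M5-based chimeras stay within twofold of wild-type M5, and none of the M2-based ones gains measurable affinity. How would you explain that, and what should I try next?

The obvious reading is that the extracellular loops do not determine ML375's preference for M5, since replacing them costs no affinity and transplanting them confers none. That points away from the usual extracellular vestibule and towards the transmembrane region.

Could the swaps have altered expression or orthosteric binding enough to hide a real change? Equilibrium affinity is essentially independent of receptor number and needs no signalling response, and fitting each construct separately accommodates changes in orthosteric affinity and cooperativity. A distortion would also have to cancel the affinity loss almost exactly in each affected M5 chimera, while separately concealing any gain in M2. That is implausible, particularly as the M5 chimeras still bind the radioligand and respond to ML375.

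The straightforward reading therefore holds, and the selectivity determinants lie outside these loops, most likely in the helices. Next, exchange transmembrane segments between M5 and M2, then mutate nonconserved residues in those that matter, including lipid-facing positions. Loss of affinity in M5 with a reciprocal gain in M2 would best locate the site.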